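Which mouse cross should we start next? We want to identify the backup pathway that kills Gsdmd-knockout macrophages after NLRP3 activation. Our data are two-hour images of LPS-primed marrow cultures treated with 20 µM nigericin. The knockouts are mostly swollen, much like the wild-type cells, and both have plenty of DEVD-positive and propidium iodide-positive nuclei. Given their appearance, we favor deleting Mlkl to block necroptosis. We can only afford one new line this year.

Hold off on breeding until you have imaged these cells with 5 mM ATP. Your choice assumes that the backup death is primarily lytic, and these pictures cannot establish that. Nigericin can inflate Gsdmd-knockout macrophages that have active apoptotic caspases, most likely by disturbing osmotic balance. You could spend a year pursuing an effect of the reagent. Your DEVD staining doesn't decide things either way, since pyroptotic cells stain too.

Here is how to get a usable classification.

1. Plate knockout and wild-type cells, with extra wells for detergent and for ATP plus an NLRP3 inhibitor. Prime for three hours in 100 ng/mL LPS.
2. One hour into priming, add DEVD substrate and propidium iodide (PI), the latter at 0.1 µg/mL.
3. After a baseline frame, add the ATP. Image straight away and at intervals of a few minutes, following some wells past two hours for late lysis.
4. Find each cell's lag by subtracting DEVD onset time from PI onset time. The wild-type distribution tells you which lags are effectively zero.
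5. Count shrinking, fragmenting cells with clearly positive lags as apoptotic, even when they eventually leak. Count swelling cells with effectively zero lag as primary lysis. Leave contradictory cases ambiguous. Blebs that resolve are not deaths.
6. Cross-check with population curves scaled to detergent wells of the same genotype and density. In the knockout, look for DEVD about an hour ahead of PI with ATP, but only slightly ahead with nigericin. Wild-type curves should rise together.

Run both triggers yourself, because other groups' results are mixed and the osmotic explanation is unproven. Blot for cleaved caspase-3 and caspase-8 too, since slow substrate entry can hide an early start.

If you find fragmentation, a clear lag, and strong cleavage, direct your effort toward the apoptotic pathway. If primary lysis persists with ATP, look for MLKL phosphorylation before committing to that cross.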